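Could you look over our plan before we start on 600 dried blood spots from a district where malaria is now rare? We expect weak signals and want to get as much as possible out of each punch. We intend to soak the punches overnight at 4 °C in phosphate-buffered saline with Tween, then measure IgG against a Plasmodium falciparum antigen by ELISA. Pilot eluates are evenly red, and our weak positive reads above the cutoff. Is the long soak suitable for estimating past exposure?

Your readings arise when human antibodies dried into the paper dissolve again and bind the antigen on the plate. A long, cold soak gives them time to come out, and it is standard practice.

Overnight treatment is a hazard in a different assay on these cards. When scarce parasite DNA is extracted in guanidine thiocyanate at 65 °C, it can vanish while the human DNA control improves. You are measuring antibody eluted in cold saline, so that problem does not apply. Go ahead as planned.

1. Use the same punch size and buffer volume for every sample.
2. Soak overnight at 4 °C in sealed plates, and mix before sampling.
3. Flag punches that stay dark while their liquid stays pale, since they may have eluted poorly.
4. Run duplicates at your validated dilution, with blanks, unexposed negatives, your weak positive and a standard curve on each plate.
5. Apply your predefined cutoff, and report the proportion seropositive by age group, with confidence intervals.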